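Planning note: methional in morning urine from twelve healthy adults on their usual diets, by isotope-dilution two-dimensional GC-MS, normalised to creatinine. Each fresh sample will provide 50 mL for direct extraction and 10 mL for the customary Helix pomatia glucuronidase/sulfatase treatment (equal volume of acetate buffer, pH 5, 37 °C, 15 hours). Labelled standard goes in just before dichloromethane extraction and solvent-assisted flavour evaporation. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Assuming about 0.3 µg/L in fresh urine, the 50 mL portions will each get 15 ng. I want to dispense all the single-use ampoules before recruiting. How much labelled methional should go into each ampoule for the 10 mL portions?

Scaling by volume, we expect 3 ng of methional in 10 mL, so 3 ng of standard would give a 1:1 ratio and cover 0.6 to 15 ng. The buffer changes the concentration but leaves that mass alone. Losses during extraction and evaporation affect analyte and standard alike, so they cancel.

However, the standard meets this portion only after 15 hours at 37 °C with a crude snail digestive preparation. We need to match the methional present then, and our 0.3 µg/L describes fresh urine. Anything beyond a fivefold rise takes us outside the calibration.

Could we gain that much? Methional has no hydroxyl group for ordinary conjugation, so we might expect little direct release. But it forms from methionine by oxidative or Strecker-type degradation, and the preparation brings side activities, protein and possibly its own methional. Taking urinary methionine as roughly 1 mg/L, an order of magnitude from memory, we have 10 µg in the tube. Converting just 0.2% gives about 14 ng of methional, already putting us over the limit, and 1% gives 70 ng. Those yields are illustrative, but they show how little chemistry is needed. Methional could also oxidise or bind to protein overnight, so simply choosing a larger spike would be another guess.

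There is thus a real risk that 3 ng ampoules would leave the treated samples out of range, and the stated facts cannot fix the right amount. We should dispense the 15 ng ampoules for direct extraction, but hold the others until we have taken a few pilot urines through the full incubation, spiking replicate portions with, say, 3, 30 and 300 ng. An enzyme-and-buffer blank alongside will show how much comes from the reagent. We then fill the remaining ampoules near the geometric middle of the measured post-incubation amounts.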